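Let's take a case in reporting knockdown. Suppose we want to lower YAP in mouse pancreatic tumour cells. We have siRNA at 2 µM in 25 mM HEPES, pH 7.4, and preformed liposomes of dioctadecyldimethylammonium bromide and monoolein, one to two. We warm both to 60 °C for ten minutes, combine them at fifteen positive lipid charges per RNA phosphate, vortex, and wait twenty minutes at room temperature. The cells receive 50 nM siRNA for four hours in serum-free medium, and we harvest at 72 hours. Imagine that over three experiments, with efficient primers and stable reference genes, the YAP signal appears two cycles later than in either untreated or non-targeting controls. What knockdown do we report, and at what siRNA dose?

We begin with the cycle shift. With efficient primers, the product doubles in each cycle, so a signal that appears two cycles later comes from one quarter as much starting template. Our reference genes are stable, so the shift is not a difference in RNA input. The untreated and non-targeting controls also agree, which tells us that transfection itself is not lowering the YAP transcript.

Before attaching a dose to that result, we might ask whether much of the siRNA stayed free in solution and never entered the cells. That would be likely if cationic lipid were scarce, or if high salt weakened its attraction to the RNA. We have supplied fifteen positive charges for every phosphate, however, in a buffer of low ionic strength. Binding is usually close to complete at a charge excess of only a few fold, and twenty minutes is ample time for the complexes to form. Warming to 60 °C also makes the lipid fluid, which helps it associate with the RNA. We therefore expect very little free siRNA.

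Nor would a small unbound fraction alter either number. The knockdown is measured directly from the cells' RNA, and poor delivery could only have weakened an effect that we can plainly see. The dose is conventionally the concentration applied in the medium, with no claim that every molecule reaches the cytoplasm. The 2 µM figure is simply our stock before mixing and dilution.

We report about 75% knockdown of YAP mRNA relative to the non-targeting control, measured at 72 hours after a four-hour exposure to 50 nM siRNA.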